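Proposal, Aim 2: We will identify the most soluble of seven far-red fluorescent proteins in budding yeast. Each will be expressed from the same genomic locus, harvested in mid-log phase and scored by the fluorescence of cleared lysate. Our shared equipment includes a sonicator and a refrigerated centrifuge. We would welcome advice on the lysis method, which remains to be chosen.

Review: The open step helps decide what enters the fraction being scored. Preparation that releases a stored form of something makes the free form seem more abundant. In cysteine analysis, a capping reagent draws the amino acid out of a reversible complex, and its sequestration can disappear from the data.

Here the stored form would be aggregates, and forceful lysis could make a clumping tag your winner. In E. coli, fluorescent proteins can be brightly aggregated, and sonication can scatter them into the supernatant, probably as fine debris. Labs have had mixed results, and for yeast this is just a suspicion.

I recommend mild detergent without sonication. The bacterial method uses B-PER, but the yeast wall calls for a suitable reagent, validated by near-complete extraction of soluble mEGFP. Spin above 20,000 × g for 10 minutes, resuspend pellets to equal volume, and rank by the proportion of fluorescence extracted. Sonicate matched samples as a check, and suspect aggregation wherever a candidate, unlike mEGFP, extracts well only that way.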